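A target can appear unresponsive simply because the treatment never gets to it. Bacteria in catheter pieces implanted under rodent skin may survive an effective antibiotic, probably because host tissue seals the tube. Splitting the pieces can reveal the drug's activity. An apparent property of the target may thus belong to its surroundings.

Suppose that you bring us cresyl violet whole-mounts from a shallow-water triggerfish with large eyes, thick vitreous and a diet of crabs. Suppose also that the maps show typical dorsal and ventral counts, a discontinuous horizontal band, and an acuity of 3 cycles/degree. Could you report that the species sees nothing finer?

Your measurement also needs an agent to get through intervening material, which tends to hide whatever lies deepest. Read dye for antibiotic, adherent vitreous for the tissue seal, and uncounted cells for untouched bacteria. An undercount would understate acuity, so it could set no upper limit.

We would suspect the preparation. Vitreous can persist along the central meridian and leave its crowded cells faint, probably producing just such a broken band, with peak density two to three times too low and a normal periphery. Compare staining in the band with that at the edges. Treat faint areas as missing data, strip the vitreous from another retina without scraping it, and report acuity only from evenly stained mounts.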